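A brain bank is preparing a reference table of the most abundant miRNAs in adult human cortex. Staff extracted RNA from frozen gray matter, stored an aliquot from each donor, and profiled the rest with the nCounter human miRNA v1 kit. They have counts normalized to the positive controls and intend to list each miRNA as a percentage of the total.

Question 1: Which low reading most needs qPCR?

Answer: Check miR-124, because cortex should contain plenty. Limited evidence from induced neurons shows that v1 can miss it, and confirming high counts would not reveal that.

Question 2: How is a confirmed miss filled in?

Answer: Assay two or more anchor miRNAs, quantifiable on both platforms, in each aliquot. Calculate anchor counts × 2^(Cq of anchor − Cq of miR-124) for each, then average.

Question 3: What changes in the table?

Answer: Enter that approximate value, labeled qPCR-derived, and redo every total, percentage and rank, since the omission inflated all other shares.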